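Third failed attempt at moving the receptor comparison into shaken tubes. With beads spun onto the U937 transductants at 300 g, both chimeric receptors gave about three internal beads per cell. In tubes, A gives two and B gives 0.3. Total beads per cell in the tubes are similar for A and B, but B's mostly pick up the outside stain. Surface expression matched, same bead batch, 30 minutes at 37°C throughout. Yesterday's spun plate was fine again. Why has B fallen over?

B probably binds but needs help wrapping the bead, which spinning supplies by forcing close contact. Similar totals with mostly external beads put the defect after capture.

Run these together, with A alongside:

- To test forced contact, spin cells and beads together cold at 300 g for two minutes, resuspend gently, then shake at 37°C. Recovery implicates the spin.
- To test surface support, let beads settle onto plated cells without spinning. Recovery only here suggests B needs a substrate.
- To test shear or slowness, bind in tubes, then compare shaking with occasional gentle mixing at 30, 60 and 120 minutes.

Score internal beads as a fraction of total. If B only works in spun plates, report both formats, because that dependence is a real difference between your receptors.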